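Does failing a standard test show that something isn't there?

Microscopists often count an inhibitory synapse only if it contains the scaffold protein gephyrin. Some real synapses have none detectable, especially on cell bodies, so the count shortchanges that compartment and favours large terminals.

Pharmacologists mapping binding sites with a light-activated probe often require excess drug to block labelling. With weak, greasy drugs, a real site can fail, possibly because the probe binds more tightly. In each case, a trait of the clearest examples has become an entry requirement that some true examples cannot meet.

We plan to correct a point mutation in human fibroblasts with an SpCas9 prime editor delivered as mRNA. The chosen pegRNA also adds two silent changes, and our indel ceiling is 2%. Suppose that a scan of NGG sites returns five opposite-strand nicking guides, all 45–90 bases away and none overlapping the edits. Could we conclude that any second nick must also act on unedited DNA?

NGG is our entry requirement, and weakly recognised targets correspond to the unstained synapses. The scan says nothing about them. Reading it as complete could cost us an edit-specific (PE3b) guide, leaving only PE3 guides, whose simultaneous nicks raise indels.

The conclusion is premature, because a weak NAG PAM can support a useful PE3b nick. Support comes from a single guide, so each new one needs testing.

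1. Rescan the edited sequence, opposite the pegRNA protospacer, for 20-base targets followed by NGG or NAG. Set no minimum nick distance.
2. Order first those whose PAM is created or whose protospacer is changed by the edits, preferably within ten bases of the PAM. Keep the distant guides as fallbacks.
3. Sequence replicates with untreated and pegRNA-only controls.
4. Require better correction than the pegRNA alone, since an inactive guide also looks clean. Choose the best correction-to-indel ratio below 2% indels, or omit the nick if nothing qualifies.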